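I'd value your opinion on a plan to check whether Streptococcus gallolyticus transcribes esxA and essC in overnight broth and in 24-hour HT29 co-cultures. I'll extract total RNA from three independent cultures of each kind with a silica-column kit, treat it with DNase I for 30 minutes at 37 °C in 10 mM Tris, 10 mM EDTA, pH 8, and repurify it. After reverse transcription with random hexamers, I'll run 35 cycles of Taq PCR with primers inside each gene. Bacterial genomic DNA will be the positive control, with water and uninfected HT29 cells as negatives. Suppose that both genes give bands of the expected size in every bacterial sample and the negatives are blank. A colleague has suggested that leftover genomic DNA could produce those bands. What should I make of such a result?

Bands of the right size from DNase-treated RNA, with blank negatives, would ordinarily suggest that both genes are transcribed. That reading depends on the DNase having worked, because primers inside a gene give identical products from cDNA and genomic DNA.

Here it will not have worked. DNase I needs magnesium, assisted by calcium, and your buffer supplies neither while containing 10 mM EDTA to chelate any traces. Silica columns routinely carry over genomic DNA, repurification will not reliably remove it, and 35 cycles can detect a handful of copies. Water and uninfected HT29 cells contain no bacterial DNA, so they would be blank either way.

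Repeat the digestion in DNase buffer, such as 10 mM Tris at pH 7.5 with 2.5 mM MgCl₂ and 0.5 mM CaCl₂, and run every sample with and without reverse transcriptase. Bands that appear only with the enzyme would demonstrate transcription.

As the plan stands, your colleague is right. The genes may well be expressed, but you would expect these bands even if both were silent.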